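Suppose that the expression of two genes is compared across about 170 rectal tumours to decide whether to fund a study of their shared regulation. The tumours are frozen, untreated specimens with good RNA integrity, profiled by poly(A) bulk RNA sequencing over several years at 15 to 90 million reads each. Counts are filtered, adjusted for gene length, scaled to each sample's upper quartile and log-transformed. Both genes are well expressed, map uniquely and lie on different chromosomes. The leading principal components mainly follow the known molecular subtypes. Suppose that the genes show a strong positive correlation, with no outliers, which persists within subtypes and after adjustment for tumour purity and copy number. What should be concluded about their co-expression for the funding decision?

Counting noise is an unlikely source of this correlation. Well-expressed genes collect hundreds or thousands of reads even in a library of 15 million, and independent sampling error weakens a correlation. With about 170 tumours and no outliers, chance is also a poor explanation, while unique mapping excludes shared reads.

Tumour composition could matter more, since two genes rise together if both mark the same subtype, cell population or chromosomal gain. However, the association persists within subtypes and after adjustment for purity and copy number, so the obvious versions of that explanation fail.

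The sequencing history is harder to dismiss. Depth varies sixfold over several years, during which reagents, instruments or library preparation may have changed. Upper-quartile scaling divides every gene in a sample by one number, which works only if technical effects move all genes proportionally. Genes actually respond differently according to abundance, length and GC content, and a fixed length adjustment cannot remove differences between samples. If the upper quartile doubles between periods while both genes rise by only half, both appear to fall by a quarter. On the log scale they acquire a shared shift, and if such shifts are large relative to their biological variation, a strong correlation follows without any common regulation.

That artefact would involve many samples, produce no outliers and survive every adjustment described, because processing periods can cut across subtypes. Good RNA integrity does not prevent it. Nor do the leading principal components exclude it, since they summarise thousands of genes, whereas a lesser component can dominate one pair.

Shared regulation is therefore not yet supported well enough to fund. The risk of technical correlation is substantial, although the link could be real. The decision should wait for one reanalysis of the existing data, estimating the correlation within sequencing batches or periods while adjusting for log library size. Funding is reasonable if it remains strong there, and should be withheld if it largely disappears.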